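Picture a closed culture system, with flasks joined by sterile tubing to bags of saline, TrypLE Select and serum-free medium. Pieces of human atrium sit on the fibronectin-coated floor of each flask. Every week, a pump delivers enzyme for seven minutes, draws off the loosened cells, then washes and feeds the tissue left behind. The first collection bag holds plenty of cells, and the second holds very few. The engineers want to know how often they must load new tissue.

Before replacing the tissue, think about the floor beneath it. Even that short digestion probably strips fibronectin, and this medium may supply no substitute. Cells keep emerging but cannot hold on. So add another bag to the circuit. After every collection and wash, pump in 10 µg/mL fibronectin in saline, hold for 30 minutes at 37°C, and exchange it for medium. Don't trust leftover coating or the cells' own matrix to do the job. The evidence is limited and setups differ, so check your yields against a flask left on the old program.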